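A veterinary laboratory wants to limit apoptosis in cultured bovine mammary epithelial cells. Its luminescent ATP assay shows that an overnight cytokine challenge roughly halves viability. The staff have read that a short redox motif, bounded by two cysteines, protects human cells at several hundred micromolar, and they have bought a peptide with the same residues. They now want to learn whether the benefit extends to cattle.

Before comparing species, establish that the molecule is the same. A short peptide with terminal cysteines can be protective when N-acetylated and C-amidated but severely damaging when its ends are free. Authors often print only the residues, and suppliers usually add caps only on request. A failure blamed on bovine cells may therefore have begun on the order form.

First, compare the synthesis certificate with the published methods. Ac- and -NH2 denote caps, whereas H- and -OH denote free ends. With free ends, expect high doses to push viability well below that of untreated cells and to provide little rescue. Obtain the capped peptide and a capped cysteine-to-serine analog.

Second, expose unchallenged cells to about 10 to 600 μM peptide, using the planned medium, density and overnight incubation. Calculate:

Viability (%) = 100 × (treated − blank)/(untreated − blank).

Only doses leaving about 90% or more should go forward. Include any uncapped stock in this titration, since its toxicity is poorly documented and has no known threshold. One possible cause is peroxide from metal-catalyzed oxidation of a thiol beside a free amine. Relief by catalase would support that explanation.

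Third, reduce the capped peptide before each use, including the titration. Incubate it for 30 minutes at 37°C with at least one dithiothreitol per disulfide. Settle the amount by measuring free thiols with Ellman's reagent, allowing for the reductant's signal, and give all controls equal carryover.

Fourth, add peptide and cytokines together. The serine analog tests whether protection requires thiols, but its harmlessness cannot establish that the cysteine peptide is safe.

Finally, measure membrane integrity alongside ATP. Less dead-cell staining without preserved ATP suggests that death has merely been postponed. Test the full range of tolerated doses, because effective concentrations can differ tenfold or more between cell types.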